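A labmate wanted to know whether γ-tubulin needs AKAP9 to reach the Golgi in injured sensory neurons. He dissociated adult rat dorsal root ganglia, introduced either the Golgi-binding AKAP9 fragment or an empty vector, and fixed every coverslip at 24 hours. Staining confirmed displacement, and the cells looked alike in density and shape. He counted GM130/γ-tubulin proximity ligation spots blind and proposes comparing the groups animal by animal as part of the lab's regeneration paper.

His comparison can go ahead. The fragment causes trouble when neurons must express it through days of filming, because declining viability then masquerades as failure to grow an axon. Such recordings call for marked CRISPR knockout. These coverslips were all fixed at 24 hours, within the period when the fragment is usable, so later survival cannot affect the counts. Switching would actually weaken this experiment, since knockout may not have depleted AKAP9 that early. He should average spots per neuron within each rat and compare fragment with vector as proposed.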